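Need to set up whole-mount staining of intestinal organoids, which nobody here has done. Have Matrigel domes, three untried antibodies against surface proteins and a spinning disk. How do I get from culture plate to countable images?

I'd release the organoids from the Matrigel, stain them in suspension and image them cleared in a glass-bottomed dish. Allow four days, and coat tips and tubes with 1% BSA, because sticking causes most losses.

1. Harvest one or two domes per condition, ideally with organoids under 200 µm. Rock in cold Cell Recovery Solution for 30 to 60 minutes, using cut tips for transfers.
2. Let them settle or spin at 70 g for three minutes, then wash in cold PBS.
3. Fix in 4% PFA for 30 minutes at room temperature and wash three times.
4. Permeabilise and block for an hour in PBS with 0.2% Triton and 5% serum from the secondary's host.
5. Try each primary separately at 1:50, 1:200 and 1:500 overnight at 4°C. Include a secondary-only control and a proven antibody such as E-cadherin.
6. Wash three times for an hour each, then add cross-adsorbed secondaries at 1:500, DAPI and phalloidin overnight. Repeat the washes.
7. Clear for at least 20 minutes in 60% glycerol with 2.5 M fructose. Use a spacer if mounting on slides.
8. Take stacks with 1 to 2 µm steps at 20x to 40x, preferably with silicone or glycerol immersion, keeping exposures constant.

Choose organoids on the DAPI channel to avoid bias. Count by hand in Fiji first, then use that to check Cellpose segmentation. Report positive cells as a fraction of nuclei, stopping at the depth where signal fades. About 20 organoids per condition from each of three independent cultures is a sensible start.

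The apical surface faces the lumen, so even surface proteins can need permeabilisation. If an antibody fails, try 0.1% saponin throughout or a ten-minute fix, then cryosections, with known positive and negative tissue to check specificity. Some epitopes don't survive even brief PFA, so before giving up on an antibody, try it on unfixed organoid fragments (if its epitope is extracellular) or on fresh-frozen sections fixed in cold acetone.

If material is scarce, grow thin domes in chamber slides and stain in place. You'll lose fewer organoids but get more background, and PFA can loosen the gel.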